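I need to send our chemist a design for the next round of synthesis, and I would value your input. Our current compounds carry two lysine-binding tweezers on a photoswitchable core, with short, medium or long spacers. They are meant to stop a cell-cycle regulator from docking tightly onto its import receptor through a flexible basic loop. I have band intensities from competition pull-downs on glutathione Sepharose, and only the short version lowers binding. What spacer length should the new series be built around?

The usual move is to plot band intensity against spacer length, but these compounds can adsorb to the resin, so you could end up optimising for low stickiness instead of inhibition.

Before commissioning anything, preincubate a fluorescent loop peptide with each compound at 20 µM. Add receptor afterwards, because a preformed complex may resist displacement. Titrate it at constant peptide and compound concentrations, follow anisotropy, and fit apparent KD. Build around the spacer that reproducibly raises KD most relative to solvent. If the confidence intervals cannot separate the spacers, carry several forward.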